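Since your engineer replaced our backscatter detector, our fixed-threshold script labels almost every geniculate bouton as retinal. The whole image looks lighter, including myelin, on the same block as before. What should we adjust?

Adjust the detector's brightness (offset) and contrast (gain) first. Since myelin is lighter too, the new detector is most likely mapping the same signal to different grey values, which invalidates your threshold.

Match the old voltage, current, dwell time, working distance and vacuum mode, and turn off automatic contrast. Then image the same block and adjust until myelin and empty resin, such as a vessel lumen, both match their values in an old raw image, without clipping either end of the histogram.

Check which way the script's comparison runs, too. A lighter image explains the extra positives if it selects bright pixels. If it selects dark ones, look for an inversion or rescaling step in the export or script.

For images already collected, rescale linearly using those same two references, then validate the threshold on about 50 boutons classified by eye. Keeping that normalisation in the script will also protect against future drift. Saturated images need reacquiring where possible.

If labelled and unlabelled boutons still overlap, send us raw images from before and after the replacement, with their settings, so we can check the detector's position, segments and amplifier.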